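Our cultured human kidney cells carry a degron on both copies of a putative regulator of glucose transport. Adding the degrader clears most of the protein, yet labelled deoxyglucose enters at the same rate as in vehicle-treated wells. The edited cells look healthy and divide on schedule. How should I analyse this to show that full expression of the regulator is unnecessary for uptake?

The usual analysis sets vehicle wells to 100%, which erases any damage done by the degron itself. Even thriving cells may have lost the protein's function before treatment.

Run unedited parental cells beside the edited ones, giving each vehicle or degrader, and record initial uptake per cell. Express each edited rate as a fraction of the identically treated parental rate, with confidence intervals. Read the vehicle fraction first. If it is near one, your original comparison stands. If both fractions are equally reduced, both conditions are defective, and you cannot call full expression unnecessary.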